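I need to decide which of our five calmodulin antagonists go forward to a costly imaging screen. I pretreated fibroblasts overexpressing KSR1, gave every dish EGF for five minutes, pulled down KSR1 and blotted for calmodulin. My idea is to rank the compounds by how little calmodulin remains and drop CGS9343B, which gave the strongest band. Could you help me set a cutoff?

Ranking by the faintest band is natural, but could discard active compounds. EGF itself rapidly releases calmodulin from KSR1. CGS9343B blocks that release without changing resting binding, and the difference can survive immunoprecipitation.

First run EGF alone to find when release is complete. Then test vehicle and each compound with and without EGF, three times independently. Divide calmodulin by precipitated KSR1, scale resting vehicle to 1, and subtract resting from stimulated values. Provided resting binding is unchanged, about −1 means full release and about 0 means blocked release. Shortlist on that basis.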